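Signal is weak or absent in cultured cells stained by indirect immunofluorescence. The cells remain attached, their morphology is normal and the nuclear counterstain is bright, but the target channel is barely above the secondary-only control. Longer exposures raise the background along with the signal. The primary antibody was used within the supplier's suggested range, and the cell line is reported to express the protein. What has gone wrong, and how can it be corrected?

The likeliest cause is fixation or permeabilization that doesn't suit the epitope. Test these in one run, alongside known positive cells:

- Compare 10 minutes of 4% PFA followed by 0.1% Triton with 10 minutes of methanol at minus 20°C. Omit detergent for surface epitopes.
- Titrate the primary overnight at 4°C, up to four times your current concentration, since suggested ranges are approximate.
- Check that the secondary matches the primary's host, isotype and your filters, then test it with a proven primary.

If only the positive control stains, check your cells' expression by western blot, and use tyramide amplification if it is low. If neither stains but the secondary works, switch to a primary validated for immunofluorescence.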